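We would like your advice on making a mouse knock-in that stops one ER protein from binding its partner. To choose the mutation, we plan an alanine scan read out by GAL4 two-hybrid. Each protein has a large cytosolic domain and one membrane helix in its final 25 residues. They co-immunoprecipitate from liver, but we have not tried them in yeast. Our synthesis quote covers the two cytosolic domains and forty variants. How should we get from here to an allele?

Hold the order until you have a working wild-type pair. Cytosolic fragments may give no signal and omit the very residues you need, whereas intact tail-anchored proteins can report selective binding. Build full-length, N-terminal GAL4 fusions with native stops first. Compare them with single and double anchor deletions in both orientations, checking expression and including empty vectors and an unrelated tail-anchored ER control. This pilot matters because the supporting evidence is sparse and plant-based. If the specific signal needs the anchors, scan the full-length protein, including that region. Verify ER localization and lost binding in mouse cells before choosing your allele.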